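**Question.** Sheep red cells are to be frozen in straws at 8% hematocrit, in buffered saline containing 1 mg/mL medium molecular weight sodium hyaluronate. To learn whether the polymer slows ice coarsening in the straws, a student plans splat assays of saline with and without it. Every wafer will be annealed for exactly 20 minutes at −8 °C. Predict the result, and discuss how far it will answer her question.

**Model answer.** Grains grow with time, so unequal annealing would ordinarily be a concern, but here the timing is fixed. The weakness is that a simplified sample stands in for the real one. This assumes that the components act independently, and if they do not, the stand-in can be measured accurately and still mislead.

Her wafers lack the cells that her straws contain. She should find nearly equal grain sizes, and might infer that the polymer has no effect on ice in the straws. However, with sheep red cells at this density it gives grains around three-fifths of the usual size, although cells alone make little difference. This is an empirical finding, with limited support and no established cause.

A cryoprotectant can therefore be inactive alone and inhibitory with cells, and her design leaves the second possibility untested. She should add two groups, washed cells in saline and washed cells with polymer, both at 8% hematocrit, and run all four independently at least three times. She should then test for an interaction by two-way analysis of variance on log grain size. A reduction confined to the combination would show cell-dependent inhibition, though it would not prove that this improves recovery.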